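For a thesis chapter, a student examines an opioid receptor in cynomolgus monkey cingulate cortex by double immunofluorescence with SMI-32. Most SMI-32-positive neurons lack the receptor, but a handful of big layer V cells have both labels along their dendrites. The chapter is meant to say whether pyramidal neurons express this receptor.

How can this pattern arise? SMI-32 marks some big multipolar cells, probably interneurons, alongside pyramidal neurons. A receptor found only in interneurons can therefore yield a few double-labeled cells.

May the student call them "putatively pyramidal"? No. The whole handful could be those exceptions, whatever most SMI-32-positive cells are. Their type is still undetermined.

What would justify "pyramidal"? Confocal tracing must reveal a pyramidal soma with a dominant dendrite heading toward the pia, and equally sensitive receptor staining must overlap an independent principal-cell marker, such as neurogranin, in that area.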